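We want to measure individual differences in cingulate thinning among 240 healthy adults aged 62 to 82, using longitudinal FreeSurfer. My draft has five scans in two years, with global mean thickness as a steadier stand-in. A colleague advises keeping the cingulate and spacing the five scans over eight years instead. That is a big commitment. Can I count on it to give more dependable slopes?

Yes. Across structural measures in people like yours, going from two years to eight raises average reliability from about 0.25 to about 0.8. Four years gets you roughly 0.5, and six gets 0.7. Neither feature of your draft comes close. Each additional scan within a fixed period buys around 0.02, and global thickness slopes are at most a little more reliable than those of a typical region.

To get the cingulate's own figure for your proposal, pool similar cohorts whose members have four or more scans across more than four years. Adjust their percent-per-year slopes for age, sex, cohort and scanner, and take the variance, S. For error variance E, halve the variance of percentage differences between scans repeated on different days. Reliability is S/(S + E/T) for straight-line change with independent errors, T being the summed squared distances of visit years from their mean.

Your draft has T = 2.5 and your colleague's has T = 40, which cuts slope error variance sixteenfold. Keep the cingulate and scan every second year through year eight.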